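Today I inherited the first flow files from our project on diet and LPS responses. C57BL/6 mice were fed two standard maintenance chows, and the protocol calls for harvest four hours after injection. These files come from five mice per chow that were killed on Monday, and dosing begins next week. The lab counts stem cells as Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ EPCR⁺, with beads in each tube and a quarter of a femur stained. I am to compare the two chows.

My first thought is whether EPCR belongs in the gate. It would not in marrow taken a few hours after LPS, because stem cells turn EPCR down and slip below the threshold while still sitting in the bone. But Monday's animals were collected before any dosing. They had no challenge to suppress the marker, so I can use the lab's definition as it stands.

I will exclude dead cells and doublets, draw one set of gates for all ten files, and take the EPCR cutoff from the control that omits that antibody. For each mouse, I will divide stem cell events by bead events and multiply by the number of beads added. Multiplying by four then converts the stained quarter to a whole femur.

These cells are rare, so I will check that each file has enough gated events for a useful estimate. Then I will plot individual mice and give the difference between chows with its uncertainty, noting any shared cages. The figure will be labeled as baseline EPCR⁺ phenotypic stem cells per femur.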